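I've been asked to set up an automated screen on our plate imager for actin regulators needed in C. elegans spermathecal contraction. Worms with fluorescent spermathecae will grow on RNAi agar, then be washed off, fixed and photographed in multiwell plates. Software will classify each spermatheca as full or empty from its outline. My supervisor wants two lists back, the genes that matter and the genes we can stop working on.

Each image will preserve the state of a worm that was moving freely until fixation. However many animals the software scores, it is still making an occupancy count, and that kind of count misses gpb-2. With that knockdown, occupancy looks normal, possibly because body movement helps push embryos out, while immobilized worms fail something like half their transits. I can't tell from one gene whether many of our actin regulators would slip through, or none.

I therefore need a pilot with empty vector, gpb-2 RNAi and a few candidates that the imager calls normal. Age-matched worms from each plate will go either to the imager or to five to ten movies. I'll hold young adults on 5% agarose with 0.05 µm polystyrene beads and follow one of the first three ovulations at one frame per second, to exit or a 30-minute limit. Then I'll compare failure fractions with controls on identical mounts.

My supervisor will get three lists: genes to pursue from either assay, genes provisionally dropped after passing both, and genes with normal images that still await filming.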